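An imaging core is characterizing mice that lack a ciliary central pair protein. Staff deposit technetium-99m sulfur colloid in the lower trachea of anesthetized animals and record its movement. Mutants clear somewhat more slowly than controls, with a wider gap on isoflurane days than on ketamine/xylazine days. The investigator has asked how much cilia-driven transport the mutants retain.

**1. Why can't these scans answer the investigator?**

Breathing itself moves mucus, sustaining around 80% of normal clearance even with immotile cilia. An anesthetic that slows breathing more can widen the gap, because animals without working cilia depend on airflow. Healthy animals gain little from airflow, so it cannot be deducted as a shared baseline.

**2. What should the core do instead?**

Staff should deliver tracer immediately after confirmed death from ketamine/xylazine overdose, when airflow has ceased but cilia still beat. With each body horizontal at 37°C, they place about 150 nL near the bifurcation and image for 15 minutes, starting within 30 seconds. They fit percent cleared against time for about the first five minutes, then calculate 100 × mutant slope/control slope using only euthanized animals.

**3. How will they know it worked?**

Findings vary among laboratories, so local validation matters. After euthanasia, normal mice should keep most of their live clearance, and a known immotile strain should show almost none. Sluggish controls suggest chilling, a late start or injury from the cannula.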